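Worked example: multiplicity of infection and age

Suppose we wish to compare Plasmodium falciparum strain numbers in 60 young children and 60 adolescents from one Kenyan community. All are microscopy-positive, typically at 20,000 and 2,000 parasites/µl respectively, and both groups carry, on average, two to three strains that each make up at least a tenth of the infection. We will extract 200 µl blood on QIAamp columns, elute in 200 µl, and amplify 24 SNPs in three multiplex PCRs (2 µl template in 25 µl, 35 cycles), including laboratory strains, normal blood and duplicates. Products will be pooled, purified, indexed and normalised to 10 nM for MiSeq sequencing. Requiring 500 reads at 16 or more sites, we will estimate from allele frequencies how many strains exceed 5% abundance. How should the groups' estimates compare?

Let's follow a 10% strain from an adolescent, since the tenfold lower density could make it drop out. We extract 200 µl and elute in 200 µl, so 2 µl of template holds at most about 4,000 parasite genomes. If we leave roughly half on the column, each multiplex gets 2,000, including 200 from our strain. Sampling then gives us 10% with a standard deviation of about 0.7 percentage points. We would need tens of times less template before it often slipped below 5%.

Next we amplify, where one allele could be favoured. That bias would have to halve the strain's share, and both groups use the same primers with ample template and broadly similar human DNA backgrounds. Pooling, purification and indexing lose material, but hardly distinguish alleles of the same amplicon, and normalisation evens out yield. At the minimum 500 reads, our strain contributes about 50, give or take seven, at each site that distinguishes it. That is comfortably above the cutoff of 25.

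We should therefore get similar estimates, averaging about two to three strains in both groups. An unusually sparse sample might lose a borderline strain, but the difference between 20,000 and 2,000 parasites/µl should not create an apparent age effect.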